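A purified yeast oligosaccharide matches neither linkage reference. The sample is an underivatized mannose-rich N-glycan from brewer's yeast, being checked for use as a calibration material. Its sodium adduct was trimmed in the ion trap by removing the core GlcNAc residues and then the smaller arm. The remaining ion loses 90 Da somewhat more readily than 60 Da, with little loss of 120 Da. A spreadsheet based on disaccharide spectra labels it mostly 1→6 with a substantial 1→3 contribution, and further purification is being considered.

The likely cause is a reference that does not fit the fragmentation route. A 1→6 disaccharide gives losses of 60, 90 and 120 Da near 5 : 3.5±1 : 1±0.5. An ion just stripped of its 3-arm gives 4 : 6±1 : 1±0.5 for the same linkage. The spreadsheet credits the difference, nearly a third of the cross-ring signal, to 1→3. Take these steps before repurifying.

1. Confirm in the acquisition file that the arm was cleaved last, and compare the spectrum with 4:6:1.
2. Reacquire from the intact glycan, cleaving the arm first and the core last. A return to about 5:3.5:1 supports a larger 6-arm.
3. Reserve a 1→3 assignment for a 90 Da loss at least fivefold above each other loss.
4. Investigate a mixture if that loss lies above the range for its route but below the fivefold mark.

Do not certify purity from these ratios, since their tolerances can hide a minor isomer. They have not been established across many glycans or instruments, so run a known branched standard in both orders.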